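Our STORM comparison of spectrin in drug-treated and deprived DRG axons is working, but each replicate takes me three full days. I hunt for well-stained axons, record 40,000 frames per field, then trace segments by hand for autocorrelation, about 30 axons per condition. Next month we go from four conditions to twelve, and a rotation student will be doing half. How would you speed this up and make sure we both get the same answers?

I would automate the tracing first, then shorten acquisition and replace hunting with a fixed sampling rule. Hunting and tracing are where you and the student will disagree most, and choosing well-stained axons may also exclude those that have lost spectrin.

- Test fewer frames on data you already have. Reconstruct the first 10,000, 15,000 and 20,000 frames from both healthy and deprived axons, and take the shortest run that preserves the scores and effect size. Sparsely labeled axons will fail first.

- Choose fields without looking at spectrin. Take a quick tile scan of tubulin or a membrane marker, select separated axons at a set distance from the cell bodies, and queue the positions with focus lock. Stay distal, since proximal stretches may score poorly even when healthy, and confirm the zone in your controls. Aim for three to five axons per field.

- Script the analysis in Fiji or Python. Skeletonize the axon marker, exclude crossings, project localizations along each axon in 10 nm bins, and autocorrelate consecutive 2 µm windows. Average to one amplitude at about 190 nm per axon. Validate against a hand-traced replicate, then freeze the settings and run batches overnight.

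- Have the script also report coverage, the fraction of axon length positive for spectrin in widefield, and agree on one threshold and one rule for empty windows. Early NGF deprivation disorders spectrin in place, whereas 10 µM jasplakinolide can preserve order but leave bare stretches, so amplitude alone can mislead. Check your own drugs for gaps with NGF present.

- Subsample your results to see whether 15 to 20 axons would do. Independent cultures usually buy more power than extra axons, so keep at least three.

- Use chambered coverglass and one antibody master mix. Seal the wells and replace glucose oxidase buffer every couple of hours, since it acidifies.

At 50 Hz, 15,000 frames takes five minutes, so twelve conditions at six fields each is six hours of acquisition, or about one day each with setup.

Split the work so that each of you covers every condition, or operator and treatment will be confounded. Code the samples, include healthy and deprived controls in every session, and write down the exclusion rules. Before next month, independently image the same two control samples and check that your disagreement is small beside the smallest effect you care about.

If that is still too slow, screen all twelve by STED, which takes seconds per field, and keep STORM for the hits.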